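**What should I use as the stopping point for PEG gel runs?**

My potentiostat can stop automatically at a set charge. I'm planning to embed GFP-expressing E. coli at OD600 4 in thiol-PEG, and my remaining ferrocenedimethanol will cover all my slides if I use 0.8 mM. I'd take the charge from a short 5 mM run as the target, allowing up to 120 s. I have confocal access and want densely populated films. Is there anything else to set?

**Best answer**

Set the concentration to 5 mM, even if that means fewer slides. At 0.8 mM your charge counter will climb while the cell-laden film scarcely develops. Live E. coli are trapped poorly throughout 0.5–2 mM in runs of this length, and well at 5 mM. Nobody has settled why. Dropping to OD600 1 won't rescue it, and I wouldn't count on higher voltage or much longer runs.

The lowest useful concentration isn't known, so you may be able to save some reagent. Make one film at your candidate concentration and another at 5 mM, both with your bacteria and both stopped at the same charge. Keep the wait after loading identical, since cells settling onto a bottom electrode can multiply the signal severalfold. Rinse, take stacks, and compare thickness and GFP signal.

If the candidate equals 5 mM on both, use it. If it is far behind, put in more mediator instead of more seconds. Until you have that comparison, make your slides at 5 mM.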